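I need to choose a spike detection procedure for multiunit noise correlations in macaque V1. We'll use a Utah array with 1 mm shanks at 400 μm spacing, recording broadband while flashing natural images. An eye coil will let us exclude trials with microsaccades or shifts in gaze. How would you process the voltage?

Eye movements are the familiar worry in V1, but your coil-based exclusions address them. I would look at the conversion of continuous signals into yes-or-no events, given that those signals may already be correlated between events. A swing in a common baseline carries several over the line at once, manufacturing agreement. Between your electrodes, that would add to the noise correlation, and you would overestimate how much variability the neurons share.

This can happen across 400 μm with the median already subtracted and the waveforms looking normal, so whiten across channels before setting any threshold.

High-pass at 300 Hz, remove dead channels and subtract the median. Compute a ZCA matrix and use its output to flag events exceeding 3σ. Recompute the matrix from the background covariance, with those events left out, and apply it to all the referenced voltage. Take negative crossings at 6σ to begin with, inspect them, and reject anything beyond 20σ.

The benefit rests on limited evidence, so measure it yourself. Plot ±0.5 ms coincidences and correlations against distance, with and without whitening. Any excess coincidences should largely disappear, with most rates and waveforms intact.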